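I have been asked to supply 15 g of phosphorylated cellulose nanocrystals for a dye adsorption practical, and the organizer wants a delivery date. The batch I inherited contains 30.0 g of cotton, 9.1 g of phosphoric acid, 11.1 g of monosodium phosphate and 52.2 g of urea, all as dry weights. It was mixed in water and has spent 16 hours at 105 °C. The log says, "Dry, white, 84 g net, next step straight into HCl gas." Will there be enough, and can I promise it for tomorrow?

A successful cotton preparation yields roughly 70%, so I could hope for about 20 g. That assumes the batch survives the gas, however, and the logged mass worries me.

The dry solids began at 102.4 g. Losing the urea should leave 102.4 − 52.2 = 50.2 g, plus a little retained ammonia. At 84 g, I have over 30 g still to lose. This material is undercured despite its appearance, and HCl gas would blacken it almost at once at room temperature. I could not wash that damage out, so rushing would cost me the batch.

My schedule has to be built around finishing the cure.

First, I will continue at 105 °C with ventilation, budgeting about 72 hours altogether. Turning up the heat would degrade more cellulose. I will plot net mass divided by 102.4 g, expecting a straight decline until around 36 hours and further loss from labile products until around 55. Those times come from one formulation, and my tray may differ. I will stop when the ratio nearly levels off around one half, since prolonged heating acidifies and browns the solid.

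Next, I will blend it, let it regain about 6% moisture and try a small portion in HCl. Urea residues are the apparent cause of blackening, but no safe threshold is known. A black portion means more oven time for the remainder.

Once it passes, I will hydrolyze at about 1.1 bar for four hours, allowing for roughly 5–9 g of retained HCl. Then I will flush the reactor, suspend the product and neutralize to pH 6.5. The class needs a charge value, so I will displace ammonium with 1 M HCl before washing to below 50 µS/cm and microfluidizing. Finally, I will titrate and check against elemental phosphorus, because the endpoints may be blurred.

I will tell the organizer that the quantity looks sufficient and delivery will take about a week.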